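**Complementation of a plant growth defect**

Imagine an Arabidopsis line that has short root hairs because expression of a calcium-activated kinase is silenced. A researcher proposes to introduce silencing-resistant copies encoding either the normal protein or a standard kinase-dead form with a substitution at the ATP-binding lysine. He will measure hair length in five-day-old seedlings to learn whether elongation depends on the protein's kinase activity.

If the kinase-dead form fails to complement, it is tempting to assume that every inactive form would fail. Human RNase L shows why this deserves a test. Its nuclease-dead mutant R667A cannot restore suppression of migration or androgen signaling in depleted prostate cancer cells. The activator-contact mutant Y312A restores both, though it too appears inactive when assayed in HeLa cells. This is one mutant of one enzyme, and whether plant kinases ever behave similarly has to be found by experiment.

The central step is to inactivate the enzyme by more than one route. Alongside empty vector, wild type and the lysine mutant, the researcher should test a variant impaired in activation by calcium. He should include single substitutions, since heavier alterations may remove additional functions.

Second, he should measure protein abundance and kinase activity in the roots being scored. A variant that fails is informative only if it accumulates about as well as wild type. One that complements but retains activity should be exchanged for another.

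Third, he should delete the kinase domain while leaving any interaction regions whole. The fragment succeeds if it lengthens hairs, relative to empty vector, as the complete protein does.

Fourth, he should confirm fragment rescue in a true null line, because silenced plants may hold enough native kinase to assist it.

Is this procedure certain to settle the matter? No. An activity assay can overlook weak or selective catalysis, and a fragment can fail because it folds badly or lacks a binding surface. The procedure can expose rescue that the standard mutant misses, but some outcomes remain ambiguous. In particular, one complementing activation mutant does not overrule the lysine mutant.

If all the differently inactivated forms fail, he should proceed with kinase dependence as a plausible model that awaits proof. If one complements without detectable activity in roots, and the deletion complements the null, he should conclude that elongation does not need this protein's catalysis.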